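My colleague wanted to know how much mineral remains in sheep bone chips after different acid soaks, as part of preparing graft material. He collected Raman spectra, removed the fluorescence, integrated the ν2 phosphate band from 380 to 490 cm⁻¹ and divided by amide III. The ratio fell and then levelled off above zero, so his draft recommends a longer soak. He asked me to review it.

This result could report mineral that has already dissolved. His window includes a matrix shoulder at 380–410 cm⁻¹, which survives demineralisation. Pinning the baseline there would cut away true phosphate instead.

I recommend modelling 375–500 cm⁻¹ with one organic Gaussian held near 392 cm⁻¹ and four phosphate Gaussians starting around 420, 430, 450 and 460 cm⁻¹, kept too narrow to cover the shoulder. Only those four belong in his numerator. Some matrix signal may persist beneath them, so he should check a fully demineralised chip before extending the soak.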